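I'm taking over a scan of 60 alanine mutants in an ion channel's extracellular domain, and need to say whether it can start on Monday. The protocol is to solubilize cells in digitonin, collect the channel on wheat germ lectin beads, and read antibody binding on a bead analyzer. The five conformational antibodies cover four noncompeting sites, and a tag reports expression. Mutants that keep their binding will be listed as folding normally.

My first thought is that losing one epitope could be mistaken for losing the whole fold, but four independent sites take care of that. All of those probes, though, see the same extracted, enriched material. Agreement among probes can't reveal an influence of the preparation that they share.

Digitonin and lectin beads amount to much the same presentation as a lectin-capture ELISA of lysate, and that assay can miss most of the mutants in a region that look misfolded by cell staining. The cause hasn't been worked out, so I can't tell whether beads and a channel will follow suit. If they do, my list of normal folders will be too long, and someone may later read a structural defect as a specific effect on gating.

I'll approve Monday with an amendment: binding on beads won't count as normal folding without support from channel still in membranes. I'll keep back half of each culture to fix, permeabilize and stain for flow cytometry, including those that pass on beads. Both assays need titrating into the linear range, with the flow signal above five times background. After subtracting mock and dropping mutants under about 40% expression, I'll flag any with all five antibodies below half of wild type. If my suspicion is unfounded, the flags should match. Any mutant that repeatedly passes only one assay goes down as format-dependent and gets a surface delivery test.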